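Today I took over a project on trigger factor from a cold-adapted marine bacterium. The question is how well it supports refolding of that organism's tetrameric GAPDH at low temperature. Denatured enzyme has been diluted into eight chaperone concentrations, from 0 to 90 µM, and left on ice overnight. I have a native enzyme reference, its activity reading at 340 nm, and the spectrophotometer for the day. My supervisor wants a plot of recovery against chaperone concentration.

Most people would take the first minute's slope from every cuvette, and that was my instinct too. But the chaperone may be holding subunits that have nearly finished folding and only need partners. After dilution it can catch them again, slowing tetramer formation. The more chaperone I add, the longer that takes, so initial rates could make a useful chaperone look harmful.

Recording time matters most. I will begin with the 90 µM tube and read every ten seconds until the rate stops climbing. I am setting aside 30–60 minutes, though the pilot will have to decide. Upward curvature after ten minutes would be no surprise.

Because assembly depends on concentration, every cuvette will get the same amount of enzyme at the same dilution, including the native reference. I will supply enough substrate for the full run, include an enzyme-free blank, and start reading at once to catch the fast samples.

Next I will compute rolling slopes over enough points to suppress noise, and fit the steepest sustained straight region separately for each curve. With those slopes, percent recovery is 100 × (sample − blank)/(native − blank). The time where each fitted line meets the starting absorbance gives the lag, which gets its own plot. Anything still speeding up needs a longer run. If substrate loss or accumulated product bends a curve first, I will mark its recovery as a minimum.

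I do not know that this marine pair behaves like the familiar one. I will check that extra chaperone lengthens the lag and that extra enzyme at the same ratio shortens it. Activation should also be much quicker than refolding from denaturant, or I may be counting fresh folding during the assay. Tryptophan fluorescence, corrected for the chaperone, could test how native the bound protein is.

My legend will say that recovery includes assembly-competent subunits, and I will leave the cause of any remaining decline open.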